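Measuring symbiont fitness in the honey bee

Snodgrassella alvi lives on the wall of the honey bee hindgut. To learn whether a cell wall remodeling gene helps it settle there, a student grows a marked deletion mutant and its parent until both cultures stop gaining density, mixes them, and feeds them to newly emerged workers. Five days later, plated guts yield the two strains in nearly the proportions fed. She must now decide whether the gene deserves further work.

Some cell wall mutants are deformed while dividing but look normal in stationary phase. Fed as resting cells, they may pass early gut stresses unharmed, so a large defect can appear negligible. Before dropping the gene, the student should compete a stationary pair and an exponential pair at equal viable doses. For each bee, she should divide the recovered mutant-to-parent ratio by the plated ratio in its feed, then compare the logarithms between groups. Evidence for such masking is narrow, and this comparison will show whether it applies in bees.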